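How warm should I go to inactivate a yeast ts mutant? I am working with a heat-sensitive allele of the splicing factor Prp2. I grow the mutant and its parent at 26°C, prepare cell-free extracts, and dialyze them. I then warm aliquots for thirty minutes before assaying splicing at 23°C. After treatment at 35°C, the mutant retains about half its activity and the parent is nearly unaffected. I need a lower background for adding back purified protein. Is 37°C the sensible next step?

A mutant's behavior in the heat reflects both damage to its protein and any compensation that the living cell mounts. When compensation wins, hotter can look healthier. The example to remember is full-length boi1 mutants that fail at 35°C yet form colonies at 37°C, possibly because a rise in PI(4,5)P2 supports their weakened PH domain. For those, you screen and select at 35°C.

Your cells were grown cool and broken before they met any heat. A dialyzed extract cannot mount that kind of cellular response, so 37°C is the sensible next step.

Warm mutant and parent aliquots side by side at 37°C for 10, 20, 30 and 45 minutes, chill them, and assay at 23°C as before. Take the shortest treatment that brings mutant splicing close to background while leaving the parent clearly active. Then add purified wild-type Prp2 to the treated mutant extract, with a buffer-only reaction beside it. Restored splicing shows that you removed the intended activity. If the parent also fades badly, shorten the treatment, because you are damaging other components.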